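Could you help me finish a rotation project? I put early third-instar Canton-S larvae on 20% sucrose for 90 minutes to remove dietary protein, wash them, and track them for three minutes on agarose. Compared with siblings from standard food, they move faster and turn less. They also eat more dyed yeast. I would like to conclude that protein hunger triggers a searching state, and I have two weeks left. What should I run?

Your most important experiment is to give the larvae water and track them again. At 200 g/L divided by 342 g/mol, your sucrose is 0.58 M, which pulls water out of larvae. They can want yeast for one reason and hurry for another.

1. Start with the rescue. After the usual exposure, allow 15 minutes on plain water. Compare speed and turning with time-matched larvae kept on food or sucrose. Expect roughly fed behavior despite the continuing lack of protein, which implicates water balance. Whatever persists may be nutritional.

2. Standardize your wash and keep it brief. Larvae waiting in a droplet may recover before you film them.

3. Run food, sucrose and starvation on wet paper for equal times. Both deprivations produce fast, straight tracks, so tracks cannot identify the need. The starved larvae have water, and their rescue is 15 minutes of refeeding.

4. Measure drinking and yeast intake in all three conditions. Both deprived groups should take more yeast, but only the sucrose group should drink more, about double. Do not substitute standard food for yeast, since lost interest in sugar can hide the appetite.

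5. Give appetite its own test by adding 20% sucrose to complete food. Normal yeast intake on that diet ties the craving to missing protein.

6. If time permits, try sucralose at similar osmolarity. Faster crawling is only supporting evidence, since these larvae are also starving.

Avoid lengthening the treatment, as larvae start dying beyond five hours.

In your report, explain that dehydration is inferred from drinking and recovery. Hemolymph glucose rises too, and contributions from sugar or protein hunger remain possible. If you cannot finish the controls, say that the faster crawling may reflect osmotic thirst, perhaps alongside protein hunger, and that your design cannot distinguish them. Present yeast intake separately as evidence of protein appetite.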